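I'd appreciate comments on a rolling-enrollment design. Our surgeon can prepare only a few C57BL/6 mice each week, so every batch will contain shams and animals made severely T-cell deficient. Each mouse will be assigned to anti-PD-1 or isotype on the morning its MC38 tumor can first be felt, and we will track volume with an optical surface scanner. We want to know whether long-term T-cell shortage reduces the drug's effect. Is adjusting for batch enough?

**Top answer:** Your enrollment trigger matters more. Barely palpable MC38 can respond with only a small pool of working T cells, so you could get matching responses from hosts with very different reserves.

Spend your first batches comparing anti-PD-1 with isotype at several entry sizes, including 100–200 mm³. Experience with tumors that large varies among laboratories, for unknown reasons. Enroll both hosts, because responsive shams alone tell you nothing about separation. If you find a size that distinguishes them, adopt it.

Failing that, put chemoradiotherapy ahead of the antibody:

1. Inject 200 µg anti-Thy1.2 intraperitoneally a week before thymectomy. Wait six weeks after surgery and verify that blood T cells are under 20% of normal.
2. Place 100,000 MC38 cells subcutaneously in the thigh.
3. Randomize within host and batch when a tumor reaches 100–150 mm³. Check scanner readings against caliper length × width²/2, which defines this window.
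4. On that day, day 0, treat every arm with 12 Gy to the tumor, shielding the body, and a single 4 mg/kg intraperitoneal cisplatin dose.
5. Administer anti-PD-1 or isotype intraperitoneally at 10 mg/kg on days 2, 5 and 8.
6. Record volumes three times weekly up to the approved humane endpoint. Fit log volume with a mixed model accounting for mouse and batch, and test host × treatment × time.

The anticipated pattern is added benefit in shams and none in depleted mice, probably because antigen release makes lymph-node expansion the limiting step. To examine that, sample extra animals on days 6, 9 and 12. Split tumor CD8 counts by PD-1 status, since bystanders can maintain the total, and use absolute numbers of CD44-positive, PD-1-positive CD8 cells in draining nodes.

This approach has little independent confirmation, so try it on a small scale. Sham tumors should regrow after chemoradiotherapy alone and be clearly better controlled with anti-PD-1. If shams gain nothing, you cannot interpret the comparison. If both hosts gain equally, raise the challenge. Disclose every condition, and describe the result as applying after chemoradiotherapy.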